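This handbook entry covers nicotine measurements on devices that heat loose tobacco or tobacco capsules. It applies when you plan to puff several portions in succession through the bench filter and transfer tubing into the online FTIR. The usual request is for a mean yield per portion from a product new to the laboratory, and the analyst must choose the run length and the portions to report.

1. Record from the first portion, and set none aside as conditioning. With IQOS, nicotine peaks alongside the other gases in the first sticks and progressively later thereafter, so routine discarding removes the least delayed readings. Other heated products might do likewise, which is why each gets the following check.

2. Clean the sampling path and install a new filter. Build-up reduces the amount of sample reaching the analyser, and you need a starting state that you can reproduce.

3. Run ten or more portions of the product itself. Reference cigarettes show no growing nicotine lag, so good timing with them cannot clear a heated product.

4. For each portion, log the nicotine peak time minus that of a volatile gas. A gap that widens through the run is the warning sign.

5. Calculate each yield by integrating nicotine mass concentration multiplied by flow, including the entire tail. A peak can become lower without the total falling. If a yield must be estimated from peak concentration, report it as an upper limit.

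6. Clean the path again, change the filter and run one more portion. This shows whether resetting the apparatus brings back the initial signal.

7. Plot lag and yield against portion number. Where both are stable, retain every portion, as there is no drift to justify an exclusion.

8. Where either drifts, begin by trying runs of three or four portions, with a clean path and new filter for each. Count all of them. This is a practical way to work within the early part of a run, and should not be taken as proof of a better yield than later portions would give.

9. Collect matching portions directly onto pads under the same puffing regime and assay their nicotine, to obtain a yield independent of the transfer tubing. If the short runs agree within the laboratory's tolerance, adopt them for that product and report their mean.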